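Read a size-exclusion trace hastily and you will assign the later, apparently smaller nanodiscs fewer proteins. Yet these belted lipid patches can emerge later with two copies than with one, probably because the second displaces lipid. They can even coincide with smaller, single-copy discs.

In anion-exchange analysis of arginine, unwashed glass vials contribute a peak, probably released surface material, almost exactly where arginine emerges. It grows during storage and inflates the result. In both cases, position is trusted to reveal contents.

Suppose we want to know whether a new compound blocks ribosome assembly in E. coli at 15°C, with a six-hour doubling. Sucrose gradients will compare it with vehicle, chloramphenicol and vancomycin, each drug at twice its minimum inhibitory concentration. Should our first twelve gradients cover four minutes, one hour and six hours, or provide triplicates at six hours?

Either design sorts particles along one axis, where unrelated species can coincide. Real 50S precursors run near 40S, but limited evidence says that six hours of vancomycin also puts a particle there, possibly through lysis. As with the discs, different contents could share a position. As with the vials, waiting could add signal. Triplicates might give us a very reproducible false assembly defect.

Choose the time course, and don't count on a clean control just because its target is the wall. Add [14C]-uridine with the drugs, and treat peaks that appear only late as possible damage. Check early particles for immature rRNA and assembly factors, then wash out the drug and chase with 1000-fold unlabeled uridine for three hours to see whether they mature.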